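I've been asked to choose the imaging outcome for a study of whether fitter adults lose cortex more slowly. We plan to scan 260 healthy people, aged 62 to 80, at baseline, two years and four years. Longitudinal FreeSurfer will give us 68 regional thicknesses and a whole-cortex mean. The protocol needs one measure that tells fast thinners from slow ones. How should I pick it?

One candidate is an average of the others, and I need it to separate people. Averaging cancels whatever its ingredients don't share, whether that is error or real individual difference. Reliability depends on the balance between those two, so a steadier number needn't sort people any better.

Here the mean would smooth away local segmentation errors along with each person's local departures in thinning rate. If I chose it for its repeatability, I'd overrate our power to find a fitness association.

In healthy adults the two losses happen to be roughly proportional, leaving change in mean thickness about as reliable as in a typical region, or slightly more so. I'll therefore score every candidate alike. Slope variance, S, will come from comparable people with at least four scans over more than four years, in percent per year. Error variance, E, will be half the variance of percentage differences between rescans days to weeks apart. For our schedule, reliability is S/(S + E/8). Since rankings transfer poorly, I'll repeat this with several source cohorts before choosing.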